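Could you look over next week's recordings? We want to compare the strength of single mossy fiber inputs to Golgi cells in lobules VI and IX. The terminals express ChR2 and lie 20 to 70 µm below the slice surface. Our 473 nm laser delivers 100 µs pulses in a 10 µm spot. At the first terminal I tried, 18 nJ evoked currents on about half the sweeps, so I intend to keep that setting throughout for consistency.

Give each terminal its own recruitment curve, and compare the lobules using plateau amplitudes. The energy needed can differ about twentyfold, probably with depth and expression. Wherever 18 nJ is near threshold, you may get delayed, poorly timed events of miniature size, roughly 40% of full strength. A difference in expression could therefore pass for a synaptic difference.

1. Work upward from subthreshold energy with 80–100 sweeps per setting and a detection window of at least 10 ms.
2. Track success amplitude, failure rate, latency and jitter individually.
3. Fit mean response against energy with a sigmoid. Divide energies by the half-recruitment value to align sites.
4. Take your measurement at the first setting where amplitude and failures are both flat, expecting latency around 1–2 ms and jitter around 0.1–0.2 ms. Extra light enlarges the activated area.
5. Establish isolation there by displacing the spot in 2 µm increments. The current should be gone by about 10 µm.
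6. Check TTX sensitivity, and compare against miniature and electrical responses.

Not every laboratory sees reduced release near threshold, so inspect your first curves for it.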